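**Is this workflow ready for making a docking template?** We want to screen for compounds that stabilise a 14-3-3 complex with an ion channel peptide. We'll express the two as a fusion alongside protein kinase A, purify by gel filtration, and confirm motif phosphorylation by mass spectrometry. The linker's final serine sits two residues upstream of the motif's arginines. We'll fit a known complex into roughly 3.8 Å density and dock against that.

**Best answer:** You are assuming that an active catalyst makes just one product. When other susceptible groups are available, related forms can arise and be accepted as the real thing. Bacterial surfactants with one sugar, for instance, can give mass signals of two-sugar versions, probably formed in the ion source, and even the formula comes out right.

Your equivalent would be a phosphate in the right pocket but on the wrong residue. You would then screen against an interface made partly of linker. Finding the motif phosphorylated doesn't show that it occupies the groove.

So revise the plan. Overexpressed protein kinase A can apparently modify a linker serine whose arginines follow it, and that segment can bind 14-3-3 in reverse. Nobody knows how often. Use a linker with no serine or threonine if you can. Otherwise, calculate a peptide-free map, trace from the conserved C-terminal tryptophan, and count how many residues fit before the phosphate. Refine the candidates identically in both orientations, and dock only if the intended one is clearly supported.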